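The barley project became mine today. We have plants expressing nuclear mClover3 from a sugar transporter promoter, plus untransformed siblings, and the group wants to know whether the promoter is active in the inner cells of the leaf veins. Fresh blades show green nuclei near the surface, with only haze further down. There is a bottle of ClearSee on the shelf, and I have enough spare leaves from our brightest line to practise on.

A dark vein will mean nothing unless my reporter survives preparation. Brief fixation followed by ClearSee can erase fluorescence while giving beautifully transparent tissue, and the risk depends on the exact protein. In rice blades, mTurquoise2, mKOκ and tdTomato manage with 1.5 hours of fixation, but mClover3 needs both a scraped surface and three hours. Switching to mNeonGreen would be a mistake, because neither scraping nor fixing overnight keeps enough of it. That guidance is qualitative and may not transfer to barley, so I will start with this pilot.

1. I will scrape the adaxial face two or three times with a sharp razor, keeping it wet, and check that the veins are unharmed.
2. I will promptly cut 5 mm pieces into 4% formaldehyde, freshly made from paraformaldehyde, containing 0.1% Silwet L-77.
3. I will keep them under vacuum at room temperature for the full three hours, releasing and reapplying it five times at the start and then every 15 minutes. Sinking will not tell me that they are fixed.
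4. I will give them two one-minute washes in phosphate-buffered saline (PBS).
5. I will rock them gently at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v), changing it every one to three days. Young rice leaves take four days and older ones up to four weeks, so I will budget similarly.

From one leaf I will compare live scraped, freshly fixed and cleared pieces at the same depth and settings, exciting at 506 nm and collecting at 513–523 nm. The live piece will be about 4 cm long, mounted in PBS with its scraped side towards the objective. Identically treated siblings will show background, though they cannot reveal lost reporter. If shallow nuclei are bright alive and faint after clearing, I will revisit scraping and fixation before interpreting any vein.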